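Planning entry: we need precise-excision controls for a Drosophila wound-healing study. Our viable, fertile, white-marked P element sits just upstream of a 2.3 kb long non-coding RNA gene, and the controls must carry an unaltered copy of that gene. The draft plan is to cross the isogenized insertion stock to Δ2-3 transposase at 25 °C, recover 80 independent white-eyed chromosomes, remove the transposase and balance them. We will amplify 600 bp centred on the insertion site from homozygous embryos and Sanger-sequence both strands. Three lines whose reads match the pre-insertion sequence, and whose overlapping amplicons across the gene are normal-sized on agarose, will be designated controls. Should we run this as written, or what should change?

Precise excision earned its reputation as a way to revert insertion phenotypes, where restored function and a clean junction are enough. I need something stricter, an unchanged 2.3 kb gene, and with a non-coding RNA I have no reading frame to help me judge whether a small change is harmless.

Recovery looks ordinary. The insertion is viable and fertile, so homozygous embryos should be obtainable, and 80 independent events give a reasonable chance of three clean ones. White eyes can also mean an internally deleted element or a flanking deletion, but these would alter or abolish the 600 bp product. Sequencing will expose footprints, including a retained 8 bp duplication. A fragment reinserted in the gene would disturb the overlapping amplicons, and removing the transposase prevents further movement.

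What about the repair itself? Excision leaves a double-strand break, and restoration of the exact pre-insertion sequence commonly comes from copying the homologous chromosome. Isogenizing the insertion stock doesn't control that template, because in the transposase-bearing male the homologue comes from the other parent. Conversion tracts can extend a kilobase or more, while my reads reach only about 300 bp each way. If the homologue matches within that window but differs farther into the gene, a line could acquire substitutions or small indels and pass both tests, since agarose won't resolve them. Selecting perfect junctions actually favours this repair route.

I don't know that such variants are present, but the amplicons will already exist, so reading them costs little.

I'll keep the crosses and screen, with one change: Sanger-sequence the overlapping amplicons across the whole gene and the interval to the insertion site, accepting three lines only if they match the isogenized parental chromosome. Variants copied from the homologue are a risk, and most candidates may well be clean, but I'm confident that band size alone cannot establish an unaltered gene.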